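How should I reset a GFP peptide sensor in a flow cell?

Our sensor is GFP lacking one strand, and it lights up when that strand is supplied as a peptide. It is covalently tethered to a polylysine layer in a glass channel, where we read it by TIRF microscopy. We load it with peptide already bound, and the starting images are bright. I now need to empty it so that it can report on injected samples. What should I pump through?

Most people would try dilute acid followed by ordinary buffer, since charge repulsion helps eject the peptide. On polylysine, that could leave the channel permanently dark. As the pH rises, acidic residues around the vacant pocket regain their negative charge and can cling to the coating, shutting out new peptide. GFP's modest net charge conceals this patch.

Screen the attraction by keeping salt high through both unfolding and refolding. Pump 100 mM glycine-HCl, pH 2.0, for 10 minutes, then give three 10-minute washes of 100 mM sodium phosphate, pH 8.0. Put 1.25 M NaCl in both solutions, and let no plain buffer run between them. Test recovery overnight at 25°C with 120 µM peptide in the phosphate buffer containing 0.5 M NaCl.

This recipe comes from positively charged Ubx protein fibers, and the mechanism is inferred, so tune it for your surface. Try 0.5–1.5 M NaCl in 0.25 M steps and choose the best ratio of peptide-fed to peptide-free fluorescence. Expect little response at the bottom and high background at the top.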